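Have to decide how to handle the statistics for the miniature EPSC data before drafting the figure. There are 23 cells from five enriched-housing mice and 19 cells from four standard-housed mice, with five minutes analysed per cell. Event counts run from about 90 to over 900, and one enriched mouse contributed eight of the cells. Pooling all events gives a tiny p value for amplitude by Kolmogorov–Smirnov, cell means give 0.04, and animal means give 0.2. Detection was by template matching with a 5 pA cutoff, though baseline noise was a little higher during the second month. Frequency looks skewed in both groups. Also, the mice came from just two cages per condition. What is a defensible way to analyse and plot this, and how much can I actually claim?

Use a mixed model with cells nested in mice, and report the amplitude difference as inconclusive. The pooled Kolmogorov–Smirnov test treats thousands of correlated events as independent, and the 0.04 does the same with cells. Expect something nearer the animal result, which leaves room for a real effect.

1. Check detection first, blind to housing. Compare RMS noise and series resistance by group and month, then reanalyse everything with one cutoff at about three to four times the RMS noise of the noisier recordings. Missing small events raises apparent amplitude and lowers frequency. If the groups were mostly recorded in different months, statistics cannot cleanly separate month from housing.

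2. Reduce each cell to its median amplitude and its frequency, so busy cells don't dominate. Ninety events is enough for that. Log-transform frequency to handle the skew.

3. Fit housing as a fixed effect and mouse as a random intercept, adding month if both groups span both months. Use Kenward–Roger degrees of freedom and report the difference with its 95% confidence interval. If the fit is singular, fall back on Welch's test of the nine animal means.

4. Keep the eight-cell mouse, since the model allows for unequal sampling, but refit leaving out each mouse in turn. Report these checks and your original analyses regardless of significance.

5. Plot cells as small dots grouped by mouse, with larger symbols for mouse means and shapes indicating cage. For cumulative distributions, average the per-cell curves within and then across mice, with no p value attached.

Housing was assigned by cage, so cage is strictly the experimental unit, and two per condition cannot reliably separate enrichment from cage effects. Assuming enrichment gave the higher values, you could write, "Amplitude was higher by X pA (95% CI Y to Z) in this cohort, but the data do not establish an effect of housing." If the paper depends on this result, add cages rather than cells.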